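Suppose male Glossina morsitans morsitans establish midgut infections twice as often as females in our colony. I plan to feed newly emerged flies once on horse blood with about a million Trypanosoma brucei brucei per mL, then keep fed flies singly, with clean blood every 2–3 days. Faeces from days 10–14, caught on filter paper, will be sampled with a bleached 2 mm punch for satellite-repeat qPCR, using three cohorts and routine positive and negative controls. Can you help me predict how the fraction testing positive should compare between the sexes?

If the sex comparison came out wrong despite clean controls, the likeliest hidden step would be equating faecal DNA with established infection. Extraction blanks and positive standards cannot distinguish living parasites from remnants of the infective meal. A meal of roughly 20–30 µL contains 20,000–30,000 trypanosomes, each with thousands of satellite repeats, so flies that clear the infection will initially shed detectable DNA.

To hide the difference, that signal would have to persist in many uninfected flies. For illustration, true prevalences of 40% and 20% would read as 70% and 60% if half the uninfected flies tested positive, but as 43% and 24% if one in twenty did. The second case is more plausible here. Failing infections mostly die within the first few days, and by days 10–14 roughly three to six clean meals have passed through a gut that digests and excretes their contents. Established infections, meanwhile, continually replenish the DNA. Occasional weak positives are likely, but widespread persistence is less so. Dried early faeces escape this clearance, so collection should begin with clean holders and fresh paper.

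The other unseen step is punching, since a 2 mm disc can miss deposits, and females take larger meals and produce more waste. Erasing the difference would require detection in infected females to be twice as efficient as in infected males. That is unlikely with such an abundant target when visible spots are sampled over several days. Similar losses in both sexes would lower both fractions while preserving their ratio.

Males should therefore test positive roughly twice as often as females, with occasional residual positives pulling the ratio somewhat below two. The absolute fractions may fall short of midgut prevalence because some deposits will be missed. Dissecting a subset after day 14 would show how closely the two measures agree.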